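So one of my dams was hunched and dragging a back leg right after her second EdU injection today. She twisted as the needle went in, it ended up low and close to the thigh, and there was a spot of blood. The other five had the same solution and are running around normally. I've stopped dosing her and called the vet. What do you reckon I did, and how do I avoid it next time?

Most likely the needle went into the thigh or pelvic muscles when she twisted, injuring the sciatic or femoral nerve or causing a bruise that presses on it. With five others fine, the solution is unlikely to be at fault. Stopping and calling the vet was right.

Hunching may just be pain, but could mean an abdominal or uterine puncture. Keep her warm, with food and gel on the floor, and ask about pain relief now. Pallor, a swollen belly, vaginal bleeding, coldness or worsening weakness needs immediate attention and possibly euthanasia. Bruising should ease within a day or two, whereas persistent knuckling suggests nerve damage.

For next time:

- Get a firm scruff, secure the tail and near hind leg, and tilt her slightly head down. A second person helps with heavy dams.
- Use a fresh 27 to 30 gauge needle in the lower abdomen, level with the knee and medial to it, just off the midline. Enter shallowly, only 3 to 5 mm.
- If she twists, withdraw and start again.
- Ask about subcutaneous dosing if your protocol allows it, and check that labelling is comparable.

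Record the incident and exclude her litter from the main analysis, as the dose is uncertain. Have someone watch your next few injections, since a small change in grip often solves this.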